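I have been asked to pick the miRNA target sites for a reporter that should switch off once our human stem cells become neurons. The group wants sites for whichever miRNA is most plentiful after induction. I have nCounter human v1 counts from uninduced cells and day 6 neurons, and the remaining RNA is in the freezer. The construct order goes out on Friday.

Sorting the counts could give me the wrong sites, because v1 can miss miR-124 even where it dominates. Before ordering, I'll run qPCR on that RNA for miR-124 and two anchor miRNAs that both platforms measure well. If the panel missed it, I'll calculate anchor counts × 2^(anchor Cq − miR-124 Cq) per sample, average the two estimates, insert the result labeled as qPCR-derived, and redo every share and rank. The conversion is approximate, so I want the same winner from either anchor alone.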